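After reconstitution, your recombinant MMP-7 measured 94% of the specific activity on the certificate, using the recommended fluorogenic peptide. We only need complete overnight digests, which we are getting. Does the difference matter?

No, the difference doesn't matter. A result of 94% is within the normal variation of a fluorogenic peptide assay, and small differences in pipetting, temperature, substrate concentration or the fluorescence standard can easily account for 6%. Your enzyme is performing as expected.

Complete cleavage of your own substrate is the more useful measure, and an overnight digest that runs to completion is insensitive to such a small change in rate. Carry on with the same amount of enzyme and the same conditions. There is no need to repeat the assay or correct for the difference.

To keep it working well, store the reconstituted enzyme in single-use aliquots at the temperature given on the datasheet, and avoid repeated freezing and thawing. Keep the stock concentrated and dilute it just before use, since dilute enzyme is more easily lost to tube walls. If your protocol includes an activation step, activate only what you need that day, as active MMP-7 can gradually digest itself.

It is worth recording today's result and assay conditions as your baseline for this lot. If digests ever start leaving uncut material, try a fresh aliquot and check that the buffer contains calcium and no EDTA. Repeating the peptide assay at that point will tell you whether the enzyme has lost activity or something in the sample is inhibiting it.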